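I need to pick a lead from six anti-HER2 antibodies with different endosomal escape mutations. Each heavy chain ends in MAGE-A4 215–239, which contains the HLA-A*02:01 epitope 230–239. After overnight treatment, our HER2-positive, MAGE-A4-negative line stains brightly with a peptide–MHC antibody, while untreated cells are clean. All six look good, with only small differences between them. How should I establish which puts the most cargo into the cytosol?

Peptide–MHC staining reports cytosolic entry only when the epitope needs a cytosolic cut to finish its C-terminus. Yours is already finished at residue 239, so it may load HLA from outside. That background could be most of your signal and hide real differences.

Rebuild before ranking. Keep the upstream flank and extend to residue 252 or 255, giving native tails of 13 or 16 residues. Avoid tails shorter than seven, which block external loading but are unlikely to be processed. These lengths come from just one other epitope, so include a few alternatives.

Test each near 4 µM, using 3 hours at 4 °C and a separate 18 hours at 37 °C. Take the strongest design that stains only at 37 °C.

Next, confirm that an escape-deficient version and HER2-negative, HLA-matched cells give background, and that deleting TAP substantially lowers presentation. Proteasome, ERAP1 or ER-to-Golgi inhibitors should almost erase T cell interferon-gamma release without affecting responses to pulsed minimal peptide. Then compare all six antibodies with that insert.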